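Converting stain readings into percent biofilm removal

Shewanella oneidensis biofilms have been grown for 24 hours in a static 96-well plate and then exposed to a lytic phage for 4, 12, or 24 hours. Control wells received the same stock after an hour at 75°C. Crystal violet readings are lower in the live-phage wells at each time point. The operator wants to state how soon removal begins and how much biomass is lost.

A quick percentage could report removal where none occurred, because heated stock can thicken the control biofilms. Rerun with live stock (P), heated stock (H), and an equal volume of plain medium (U). At each time point, use blank-corrected means to report 100 × (P − U) / U and, as its own treatment effect, 100 × (H − U) / U. Claim a reduction only where P falls reliably below U. Findings on heated stock vary among laboratories, so check how far H/U departs from one in your plates.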